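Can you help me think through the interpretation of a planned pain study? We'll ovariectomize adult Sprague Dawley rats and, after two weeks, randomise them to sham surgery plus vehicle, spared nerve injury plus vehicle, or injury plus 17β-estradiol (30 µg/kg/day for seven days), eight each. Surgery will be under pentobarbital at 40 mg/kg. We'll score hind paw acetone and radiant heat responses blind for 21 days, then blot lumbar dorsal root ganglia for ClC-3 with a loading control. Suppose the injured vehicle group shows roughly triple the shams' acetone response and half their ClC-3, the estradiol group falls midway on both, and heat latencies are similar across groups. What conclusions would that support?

If I imagine this study misleading me despite well-behaved shams and even loading, my first suspect is the ovariectomy, since no group escapes it. Hormone loss could shift both temperature sensitivity and ClC-3. But every rat has the same operation and two weeks of recovery before randomisation, so a baseline shift can't create the group differences. It could hide them by pushing scores to a ceiling, but a tripled acetone response shows there is room to move. It simply means that my conclusions apply to ovariectomized rats.

Next I wonder what the loading control can't see. Injury brings macrophages and glial proliferation into the ganglia, which could dilute a neuronal protein. To halve ClC-3 by dilution alone, though, the protein in the sample would have to roughly double with material containing no ClC-3. That seems unlikely after a distal nerve injury, so I would accept the decrease at the whole-ganglion level.

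Could the similar heat latencies mean that the model failed, or could estradiol just be making the rats less responsive? Spared nerve injury typically gives strong cold allodynia with little or variable change in heat latency, so the pattern fits. General sluggishness sufficient to lower the acetone scores should also lengthen heat latencies, and it doesn't.

I would conclude that, in ovariectomized rats, spared nerve injury produces cold allodynia and lowers lumbar ganglion ClC-3, and that this estradiol regimen partly attenuates both, with no detectable change in heat latency. In round numbers, estradiol brings the cold response from three times to twice the sham level, and ClC-3 from half to three quarters. That is consistent with ClC-3 contributing to the benefit. To say that it mediates the benefit, I would need to show that knocking it down removes estradiol's effect.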